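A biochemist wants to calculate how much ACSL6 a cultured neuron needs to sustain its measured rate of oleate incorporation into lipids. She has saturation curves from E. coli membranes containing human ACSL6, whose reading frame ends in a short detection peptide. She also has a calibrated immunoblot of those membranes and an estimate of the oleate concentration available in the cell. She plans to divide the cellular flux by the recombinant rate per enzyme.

Start with what the assay records. At oleate concentration S, the rate is

v = b + E × k × S / (Km + S),

where b is background, E is enzyme amount and k is that construct's turnover number. The rate per enzyme is q = (v − b) / E, so sustaining a flux J requires at least J / q enzyme.

This holds for the neuron only if q is native. Catalysis requires the small C-terminal domain to close, and an attached peptide probably impedes it. Write q(tagged) = f × q(native). The calculated requirement then becomes

J / q(tagged) = (1 / f) × J / q(native).

A C-terminal tag can lower ACSL6 activity about tenfold relative to an N-terminal tag. If the latter behaves natively, f is near 0.1 and her answer is ten times too large.

Her curves cannot reveal f, because a scaled hyperbola is still a hyperbola. Nor can published data from similarly tagged enzymes, since a shared f cancels in the comparison. She needs a reference with a native C-terminus, which leads to these steps.

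1. Encode a start codon, His6, a short linker and full-length ACSL6, then stop immediately. Retain the N-terminal segment, whose removal can alter kinetics.
2. Express this, untagged ACSL6, the original construct and empty vector separately, since impaired subunits may suppress active partners.
3. Obtain E with one anti-ACSL6 antibody, adding the 70 and 140 kDa bands.
4. Measure v and the empty-vector rate b across oleate concentrations, with Triton X-100 near 0.1 mM, ATP titrated within 1–20 mM and conversion below 20%.
5. Fit k and Km for each construct, choosing the untagged values if they differ.
6. Evaluate q at cellular S and calculate J / q.

Evidence on f is sparse and inconsistent across labs, and f may vary with S. She must measure it for her construct instead of assuming 0.1.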